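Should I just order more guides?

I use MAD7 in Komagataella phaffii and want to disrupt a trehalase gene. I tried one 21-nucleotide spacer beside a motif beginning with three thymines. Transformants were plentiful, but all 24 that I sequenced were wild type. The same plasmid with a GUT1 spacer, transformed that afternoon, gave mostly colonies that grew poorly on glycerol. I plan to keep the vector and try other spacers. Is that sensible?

Keep the vector and order at least two new spacers, as you planned.

Rebuilding is worthwhile when MAD7 edits poorly even at an easy test locus. In this yeast, that can happen when the nuclease inherits a C-terminal SV40 nuclear localization signal from a Cas9 plasmid, and switching to the host's Set7 signal can then help more than tenfold. Your plasmid, however, disrupts GUT1 in most colonies, so enough active nuclease is reaching the nucleus. The likely trouble is the guide or its target site. Some MAD7 guides fail completely even in a good vector.

Choose new sites early in the coding region, keeping the same spacer length and motif rule, and run the GUT1 control again. Your gene may edit less readily than GUT1. For a disruption frequency p, screening ln(0.05)/ln(1−p) colonies gives a 95% chance of a hit, which means 14 colonies at 20%. Sequence several hits and keep one with a frameshift, since roughly a third of MAD7 edits may leave the reading frame intact.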